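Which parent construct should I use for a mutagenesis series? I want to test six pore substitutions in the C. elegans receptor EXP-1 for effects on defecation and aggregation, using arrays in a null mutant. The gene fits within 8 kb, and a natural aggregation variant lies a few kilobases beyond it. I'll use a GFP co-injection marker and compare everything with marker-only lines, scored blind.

Best answer: People will warn you that markers shift behavior, but your comparison lines cover that.

Notice instead that one readout depends on DNA outside the gene. A variant flags a spot where strains happen to differ, and gives no inventory of the other sequences needed for expression. Build on the compact gene, even with that spot added, and your wild-type parent can be expected to fix defecation while leaving aggregation mutant. All six substitutions would then look defective for social behavior, whatever they did to the pore.

The DNA that rescues aggregation extends far beyond the mapped site, probably because it includes remote enhancers or keeps the array from being silenced. Start with two overlapping fosmids giving about 26 kb upstream and 40 kb downstream, at 10 ng/µL each. Test them together and separately, in three lines each, scoring the two phenotypes independently. That span isn't known to be minimal, so trim the ends, and then put your substitutions into every copy of the gene in the smallest mixture that restores both.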